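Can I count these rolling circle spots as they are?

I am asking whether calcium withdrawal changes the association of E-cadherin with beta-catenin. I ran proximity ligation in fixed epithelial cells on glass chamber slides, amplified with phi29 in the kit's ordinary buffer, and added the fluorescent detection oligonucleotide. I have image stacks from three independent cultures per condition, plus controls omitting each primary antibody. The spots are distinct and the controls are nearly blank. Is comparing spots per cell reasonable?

Yes, keep your protocol and count the images you have.

Ordinary buffer causes trouble when circles are tethered by biotinylated primers and amplified directly on streptavidin-coated glass. There the products spread into faint shapes with multiple peaks, and including 15% PEG 4000 makes them countable. Your products grew within fixed cells, and the glass merely supports those cells. You have no reason to repeat the experiment with PEG. It does not appear to help in cells or tissues, although that evidence is preliminary, and a pair of wells with and without it would let you check.

Outline the cells, set one spot size and intensity threshold with the help of your controls, and apply those settings to every stack. Count in three dimensions so that a spot crossing adjacent planes is scored once, and inspect a few overlays for merged neighbors. Average the spots per cell within each culture, then compare conditions using cultures as your replicates. Report the result as a relative proximity signal, because not every protein pair produces a circle.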